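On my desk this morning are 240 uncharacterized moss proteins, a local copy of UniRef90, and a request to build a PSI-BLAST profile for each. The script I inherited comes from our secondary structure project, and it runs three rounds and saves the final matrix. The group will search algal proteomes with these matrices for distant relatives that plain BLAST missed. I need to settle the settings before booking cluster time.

Cutting these searches short in a hurry could lose the very relatives I have been asked to find. I would favor early rounds if the profiles were feeding a secondary structure network. Later rounds bring in distant proteins whose local structure can differ, probably blurring the description of the query, so raw scores from rounds 1 and 2 side by side can work better there. Even that varies between labs and needs checking on validation chains.

But these matrices are going into a search for remote homologs. Distant sequences are what make them sensitive, and nobody is assigning a structural state to each residue. The usual recipe stands.

I will run three rounds, start with the conventional inclusion E-value of 0.001, and allow thousands of hits. I will save the final checkpoint with `-out_pssm`, adding `-save_pssm_after_last_round` so that it reflects the last hits, and then search the algal proteomes with `-in_pssm`. Before launching all 240, I will read a few alignments to make sure that unrelated families have not crept in.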